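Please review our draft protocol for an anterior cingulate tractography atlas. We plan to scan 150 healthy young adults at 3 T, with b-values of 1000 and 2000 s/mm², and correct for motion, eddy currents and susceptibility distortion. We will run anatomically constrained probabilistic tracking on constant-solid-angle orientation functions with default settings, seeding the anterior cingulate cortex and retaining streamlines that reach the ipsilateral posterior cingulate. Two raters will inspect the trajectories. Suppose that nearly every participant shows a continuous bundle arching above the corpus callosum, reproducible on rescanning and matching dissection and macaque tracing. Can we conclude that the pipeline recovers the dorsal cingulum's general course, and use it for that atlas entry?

The claim to be tested is that the pipeline recovers the general course of a large, independently known bundle. The relevant errors are therefore those that could produce the wrong course in nearly everyone.

Constant-solid-angle orientation functions are generally broader than those from spherical deconvolution, so probabilistic sampling with default settings can scatter streamlines and resolve crossings poorly. This matters for small branches and cortical terminations. The core of the dorsal cingulum, however, is coherent and runs front to back, roughly perpendicular to the callosal fibres beneath it. Diversion into the callosum would tend to carry streamlines across the midline, where they would fail the ipsilateral endpoint requirement. The stated b-values give adequate angular contrast for such a bundle, and the principal image distortions are corrected.

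The selection rule raises a different concern, since retaining only streamlines between two regions can make a false route look convincing. Rescanning cannot exclude this, because systematic errors reproduce too. Yet the endpoints do not dictate a compact arch above the callosum, and the recovered route is supposed to match both dissection and macaque tracing. Neither method shares the errors of diffusion modelling, and human dissection answers the concern about species differences.

Finally, a continuous streamline need not represent a continuous axon. Many cingulum fibres join and leave along its length, so the result cannot establish how many run the whole distance between the two regions. An entry describing the bundle's general course makes no such claim, nor does it depend on streamline counts.

On the supposed results, there is little risk that the arch is a tracking artefact. The pipeline can be said to recover the dorsal cingulum's general course and used for that atlas entry as planned.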